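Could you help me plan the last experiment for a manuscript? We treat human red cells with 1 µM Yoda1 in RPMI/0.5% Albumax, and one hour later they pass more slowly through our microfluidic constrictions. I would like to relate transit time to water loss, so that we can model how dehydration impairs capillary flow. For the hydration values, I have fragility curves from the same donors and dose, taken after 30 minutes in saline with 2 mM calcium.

Your saline curves cannot supply those values. In RPMI/Albumax, expect dehydration to become detectable only near 6 hours, so the one-hour slowing may have another cause, such as altered shape.

Measure transit and fragility together, from the same RPMI suspensions, at 0.5, 1, 3, 6 and 24 hours with donor-matched vehicle. Keep the saline treatment as your positive control. The onset is not firmly established, so confirm late shifts by weighing pellets wet and dry. Model dehydration only where you measure it, and report any earlier slowing separately.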